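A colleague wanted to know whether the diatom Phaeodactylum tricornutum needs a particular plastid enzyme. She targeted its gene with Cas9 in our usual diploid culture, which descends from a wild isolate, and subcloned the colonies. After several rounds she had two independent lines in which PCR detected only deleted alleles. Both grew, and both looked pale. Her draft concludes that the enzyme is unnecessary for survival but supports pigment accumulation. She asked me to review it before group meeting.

Neither conclusion is secure yet. This diatom is heterozygous, and both lines could have become homozygous over much of a chromosome. Cas9 repair can cause that, and if only such cells withstand the deletion, independent lines will share it. Their pallor could then come from the exposed variants.

I recommended sequencing the genomes of her starting culture, both nulls, and single-allele and unrelated Cas9 edits. She should select sites heterozygous in the starting culture and chart the fraction of reads carrying the alternate base along every chromosome, looking especially closely beside the gene. A run that leaves 0.5 for 0 or 1 reveals lost heterozygosity. Twice the depth in each 500-base window, divided by median nuclear depth, will show whether two copies remain. Normal depth alone clears nothing.

Similar losses in the controls would point to the editing. Losses only in nulls, particularly with the same haplotype retained, would hint at selection, though two lines can match by chance.

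With otherwise unchanged genomes, she can call the enzyme dispensable in her conditions. With large tracts in both, essentiality is unsettled, and the pigment claim needs an add-back in each line.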